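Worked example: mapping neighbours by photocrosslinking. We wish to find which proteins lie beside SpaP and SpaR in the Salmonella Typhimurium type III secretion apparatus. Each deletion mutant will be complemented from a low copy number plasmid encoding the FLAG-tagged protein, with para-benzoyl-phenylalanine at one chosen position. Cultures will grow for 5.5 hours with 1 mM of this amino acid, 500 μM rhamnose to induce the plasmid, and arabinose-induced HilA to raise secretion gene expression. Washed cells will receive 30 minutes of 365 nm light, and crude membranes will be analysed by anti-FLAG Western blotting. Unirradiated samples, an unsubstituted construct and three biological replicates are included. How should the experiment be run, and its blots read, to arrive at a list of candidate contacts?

The tagged proteins come from a plasmid, which raises the possibility that surplus or misassembled copies will crosslink to the wrong neighbours. That would require a sizeable pool outside the apparatus, and the design works against it. The plasmid is low copy, the deletion leaves no native protein competing for a place, and HilA raises the supply of partner subunits. Incomplete amber suppression also lowers the yield of full-length protein. Plasmid expression is therefore a reasonable basis for finding candidate contacts.

Grow each variant with the suppressor tRNA and synthetase, confirming that it restores secretion in the deletion mutant. Split each washed culture, irradiate one half, and run equal amounts of crude membranes in adjacent lanes alongside the unsubstituted construct. Warm the samples gently in SDS buffer, because boiling can aggregate these hydrophobic proteins.

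On the blot, first locate the full-length monomer. Then score slower bands that appear only after irradiation, are absent from the unsubstituted construct, and recur in all three replicates. Subtracting the monomer's apparent mass gives a rough partner mass, although membrane proteins and crosslinked products migrate irregularly. A regular ladder from SpaP suggests contacts between SpaP subunits. A position without extra bands does not exclude a neighbour.

List each positive position with its band size and plausible partners. These are the candidate contacts, whose identities can then be assigned by mass spectrometry or by tagging the suspected partner.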